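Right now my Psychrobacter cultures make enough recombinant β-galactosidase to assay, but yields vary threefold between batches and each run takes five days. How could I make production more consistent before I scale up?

I'd start by standardizing the inoculum and harvesting by growth stage rather than by day. In a slow culture, small differences in lag leave batches in quite different states on day five.

Make a bank of single-use glycerol stocks from one good clone. Start every run from a fresh vial, grow one preculture to mid-exponential phase, and inoculate at an OD600 of 0.05 to 0.1. Use one lot of medium, fill baffled flasks to 10 to 20% of their volume, shake at about 200 rpm and log the actual temperature. If you induce, do so at a fixed OD, such as 0.5.

Then run three flasks from separate precultures, sampling twice daily for OD and activity. You may find that activity peaks well before day five. If activity per OD is steady but biomass varies, work on aeration and medium, buffering it if the pH drifts. If activity per OD varies, suspect plasmid loss or induction timing. Patch 50 to 100 harvest colonies from nonselective plates onto selective ones, and use X-gal to spot nonproducers if the host is white on it. Plasmid loss calls for fewer generations and a stable antibiotic such as kanamycin, or chromosomal integration if it persists.

Check the measurement too, because uneven lysis can account for much of the spread. Lyse and assay one culture in triplicate, take initial ONPG rates at a fixed temperature, and include a frozen reference aliquot each time. If the enzyme is cold-active, keep it chilled during sonication, which can otherwise heat it enough to inactivate it.

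To shorten the run, try growing biomass at 20 to 25 °C, if your strain tolerates it, and cooling only for expression. If you don't need Psychrobacter as the host, E. coli BL21(DE3) induced overnight at 16 to 18 °C may be quicker, though it has its own LacZ background. I'd scale up once three independent batches agree within about 20%.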